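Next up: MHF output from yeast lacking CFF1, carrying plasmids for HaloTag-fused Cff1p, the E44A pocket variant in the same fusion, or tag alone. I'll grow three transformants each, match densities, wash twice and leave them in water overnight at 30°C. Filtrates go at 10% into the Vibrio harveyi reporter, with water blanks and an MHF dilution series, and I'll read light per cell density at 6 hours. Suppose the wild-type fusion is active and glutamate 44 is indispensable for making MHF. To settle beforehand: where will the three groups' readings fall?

The reporter responds to MHF through its AI-2 sensing pathway, so light should follow the amount your yeast release into the water. Washing removes most carried-over medium, and adding filtrate at 10% limits effects on reporter growth. With CFF1 deleted, the tag-only cells define the background from everything else that the yeast release.

One concern is that E44A could destabilise Cff1p, leaving less protein. That wouldn't change your predicted readings, because if glutamate 44 is indispensable, the variant makes no MHF whether it is abundant or scarce. It matters only if you later use the result to argue for a catalytic role. A single pocket substitution would have to remove most of the protein to explain a complete loss of activity, which is possible but not my default expectation. A fluorescent HaloTag ligand and a gel would readily compare full-length fusion levels, though that wouldn't prove correct folding.

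The other concern is background large enough to hide the difference, either from the reporter's own autoinducer or from MHF formed nonenzymatically from sugar phosphates. With the usual AI-2 reporter lacking LuxS, and washed cells held in water at 30°C, I'd expect this to be small beside the output of an active fusion. Your water blanks and tag-only group will show its size, and the dilution series will show whether the 6-hour reading is within the responsive range.

Expect the wild-type fusion to give high light per cell density, with E44A and tag alone low and essentially indistinguishable, at or a little above the water blank. E44A should not fall at an intermediate level under your assumption. The gap could well be tenfold or more as a rough expectation, but take its actual size from the MHF curve, diluting the wild-type filtrate if it saturates the reporter.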